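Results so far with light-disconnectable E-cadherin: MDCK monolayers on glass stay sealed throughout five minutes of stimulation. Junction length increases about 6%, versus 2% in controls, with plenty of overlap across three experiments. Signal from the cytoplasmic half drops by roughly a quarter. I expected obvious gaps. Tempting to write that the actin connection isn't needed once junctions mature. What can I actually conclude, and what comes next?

You can conclude that partial disconnection produces no visible gaps within five minutes on glass. You can't yet say the actin connection is dispensable: roughly three quarters of the cytoplasmic signal remains, and tight junctions and desmosomes also hold cells together. The length change is inconclusive, and should be compared using the three paired experiment means.

I'd proceed in this order:

1. Check that the drop is release. Measure the junctional ratio of the two halves against an identically illuminated, non-dissociating control, since bleaching could explain some or all of it.
2. Check for endogenous E-cadherin, which would bypass your switch, and use a knockout background if you aren't already. MDCK cells also express cadherin-6.
3. Improve release by titrating light dose, then follow cells for 30 to 60 minutes. If your switch is AsLOV2-Zdk2, links can reform between pulses, so shorten the interval or use the slow-rebinding V416L variant. Confirm that α-catenin leaves the junctions.
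4. Challenge the junctions with stretch, wound-edge migration or a few nanomolar calyculin A, since resting monolayers may need little coupling. Recoil after laser ablation is a more sensitive mechanical readout than gaps.
5. Compare forming and mature junctions using a calcium switch. This tests your maturity claim and may provide a positive control.

If release stays near 25%, improve the construct before interpreting a negative result. For now, write: "Stimulation reduced cytoplasmic-fragment signal by approximately 25% without detectable gap formation over five minutes."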